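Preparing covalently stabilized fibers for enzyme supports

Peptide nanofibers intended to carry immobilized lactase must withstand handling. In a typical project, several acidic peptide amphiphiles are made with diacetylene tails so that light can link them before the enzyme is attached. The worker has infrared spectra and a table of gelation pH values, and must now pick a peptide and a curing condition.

The natural choice is the strongest β-sheet former, acidified until it sets. However, those observations report assembly alone. Diacetylene coupling appears to demand a specific arrangement of neighbors, and suppressing charge or extending the β-sheet segment can reduce the reaction. A freely flowing solution may contain better-arranged fibers than a gel does.

Selection should therefore rest on the polymer signal. Dissolve each candidate at about 5 mM in water, omitting salt, and begin at pH 7. Prepare companion samples at pH 5 and 9. Irradiate them identically, taking spectra at intervals from 30 seconds to 60 minutes, and integrate each spectrum over 400–700 nm. Keep the peptide and pH with the greatest integral, then refine the pH in smaller steps. The ratio A640/A530 is a useful companion measure, with high values indicating ordered blue polymer. Neither quantity states the percentage converted.

A successful sample may merely thicken. The preference for neutrality is not established for peptides generally, so a new sequence, salt composition or lamp calls for a new screen.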